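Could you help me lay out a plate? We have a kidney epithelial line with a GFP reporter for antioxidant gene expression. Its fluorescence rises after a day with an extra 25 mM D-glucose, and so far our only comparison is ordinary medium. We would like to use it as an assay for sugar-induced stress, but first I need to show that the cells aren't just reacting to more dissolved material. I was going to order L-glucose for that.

Order sorbitol as well. L-glucose has the same reducing chemistry as D-glucose and might activate your reporter without being metabolized. With that as your sole comparison, you could discard a good assay as an osmotic artifact.

1. Keep basal glucose constant. Add water, D-glucose, L-glucose or sorbitol in equal volumes, with each solute at an extra 25 mM.
2. Put all four treatments on every plate, read at 24 hours, and repeat with independent cultures.
3. Estimate sorbitol minus water for osmolarity, L-glucose minus sorbitol for shared nonosmotic activity, and D-glucose minus L-glucose for the part unique to D-glucose. This reading assumes additive effects.
4. Obtain confidence intervals for those differences and for D-glucose minus sorbitol. A nonsignificant sorbitol response is insufficient by itself.

Equal induction by all three solutes suggests osmolarity. Induction by just the two glucoses suggests a sugar effect independent of metabolism, while induction by D-glucose alone suggests metabolism or stereospecific recognition. There is little basis for predicting what L-glucose does to this reporter, so let the plate decide.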